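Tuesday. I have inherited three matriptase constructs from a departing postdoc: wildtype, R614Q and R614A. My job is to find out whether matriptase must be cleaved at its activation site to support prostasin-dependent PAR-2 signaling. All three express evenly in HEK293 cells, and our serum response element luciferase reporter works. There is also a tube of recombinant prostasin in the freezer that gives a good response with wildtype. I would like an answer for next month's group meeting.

That tube is tempting, but what would a flat mutant tell me? Soluble prostasin can leave R614Q at background even though it signals about as well as wildtype beside active, membrane-anchored prostasin. My wildtype control and even expression would both look reassuring while I wrongly concluded that cleavage is required.

So the cells must make the prostasin. Per well of a 24-well plate, I will transfect 100 ng each of full-length prostasin, matriptase, HAI-1 and PAR-2, plus 50 ng of firefly reporter and 20 ng of Renilla. HAI-1 stays fixed because it preferentially inhibits cleaved matriptase. I will change the medium at 18 and 48 hours, starve overnight and read firefly/Renilla.

I also need dead S805A matriptase and no-matriptase wells, with everything crossed against empty vector, active prostasin and inactive S238A prostasin. Each ratio gets divided by its matching no-matriptase ratio.

If R614Q fails with active prostasin, I will troubleshoot before judging R614A. I should call anchorage only the likely explanation, since the formats also differ in dose and exposure time.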